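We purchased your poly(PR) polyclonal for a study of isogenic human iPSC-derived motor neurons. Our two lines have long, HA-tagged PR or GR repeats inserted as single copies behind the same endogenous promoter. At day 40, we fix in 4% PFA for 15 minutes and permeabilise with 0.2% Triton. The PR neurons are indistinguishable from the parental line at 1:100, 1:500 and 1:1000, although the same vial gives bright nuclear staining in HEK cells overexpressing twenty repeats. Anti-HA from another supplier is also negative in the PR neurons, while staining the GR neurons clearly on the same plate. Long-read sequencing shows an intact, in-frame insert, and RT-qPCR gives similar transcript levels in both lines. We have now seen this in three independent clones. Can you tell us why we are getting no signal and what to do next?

My best bet is that your neurons make the PR protein, but staining cannot detect it. Long poly(PR) expressed from an endogenous promoter can be invisible to both anti-PR and anti-HA, even when identically tagged GR stains clearly. Both antibodies need enough accessible epitope, so they can fail together, and further titration or a new vial is unlikely to help. This applies to mouse tissue and is less certain in cultured neurons. The cause is unresolved: the protein may adopt a conformation that antibodies miss, or simply be scarce. Twenty overexpressed repeats predict neither its staining nor its location.

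Establish expression first in denatured lysate. Lyse whole cells in RIPA with 2% SDS, sonicate, spin at 13,000g for 20 minutes at room temperature and keep the supernatant. Dilute to an SDS level the assay tolerates and run a sensitive poly(PR) sandwich immunoassay, such as MSD. Use parental neurons for background, GR neurons for specificity and your HEK lysate as a positive control. A PR and HA dot blot of heated, unspun lysate is cheaper and retains insoluble protein, but a blank is inconclusive.

If the lysate is positive, report PR as expressed with unknown localisation, show the negative images beside the RNA and protein results, and continue phenotyping, since unstainable PR can still be toxic.

There is no established staining fix, so limit troubleshooting to one pilot. On sister coverslips, compare your current method with 10 mM citrate, pH 6, at 95°C for 10 to 20 minutes after PFA, and with methanol alone at minus 20°C for 10 minutes. Since PR binds nucleic acids, also try 0.5% Triton followed by Benzonase for 30 minutes at 37°C in a magnesium-containing buffer. Use both antibodies, starting ours at 1:500, and include parental and GR neurons. Heat gently, as neurons lift easily. A nucleophosmin or fibrillarin co-stain helps you locate any signal above parental, but check the cytoplasm too.

If the lysate is negative, check assay sensitivity before concluding that the protein is absent. PR may barely accumulate, because arginine-rich repeats can stall ribosomes and the product may be degraded. Equal transcript levels do not guarantee equal protein, and stalling would particularly reduce a C-terminal HA tag. Try 1 to 5 µM MG132 for four to six hours to test for degradation, and check earlier cultures, such as days 10 and 20, in case expressing neurons are being lost.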